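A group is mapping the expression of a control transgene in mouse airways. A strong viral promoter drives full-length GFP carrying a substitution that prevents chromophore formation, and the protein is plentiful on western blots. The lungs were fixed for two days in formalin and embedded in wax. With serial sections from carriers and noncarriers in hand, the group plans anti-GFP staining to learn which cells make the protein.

Direct signal scales as protein abundance × original brightness per molecule × fraction surviving processing. High abundance can therefore offset poor survival, which justifies viewing dewaxed, rehydrated TagGFP2 or mScarlet sections before staining. Survival differs between labs and must be verified locally against antibodies.

Here the protein has no chromophore, so the second factor is zero and the product is also zero. Antibody binding requires only an accessible epitope. The group should follow its plan: dewax, rehydrate, retrieve, block and stain with anti-GFP, then score carriers against identically treated noncarriers.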